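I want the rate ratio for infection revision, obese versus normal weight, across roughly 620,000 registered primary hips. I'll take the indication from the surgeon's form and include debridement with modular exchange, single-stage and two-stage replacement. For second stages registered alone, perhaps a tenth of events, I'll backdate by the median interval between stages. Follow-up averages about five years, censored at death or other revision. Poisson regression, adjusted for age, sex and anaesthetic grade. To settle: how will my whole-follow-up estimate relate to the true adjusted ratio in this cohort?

Poisson regression compares events per person-year. A second stage registered alone still counts as one infection revision in the correct weight group, so backdating affects only its time at risk. Could those patients have unusual intervals between stages? They could, but the errors would be months, against roughly 3.1 million person-years. Even if 1% of hips were revised for infection, about 620 dates would be imputed. Getting every one wrong by six months, all in the same weight group, would shift only about 310 person-years, a negligible share of either denominator. My whole-follow-up estimate should therefore closely match the true adjusted rate ratio, within sampling error. I'll keep these events and backdate as planned.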